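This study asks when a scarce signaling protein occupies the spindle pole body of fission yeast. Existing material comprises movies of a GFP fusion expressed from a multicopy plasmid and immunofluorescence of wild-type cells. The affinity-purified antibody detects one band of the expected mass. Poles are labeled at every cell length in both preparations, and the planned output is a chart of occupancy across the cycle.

The chart will come from time-lapse imaging of a healthy strain tagged at the chromosomal locus under its own promoter, with signal gain and loss timed against red tubulin. If mNeonGreen is faint, we will double the tag and leave expression alone.

The existing datasets cannot confirm each other, because plasmid overexpression could prolong residence while the antibody could independently bind a permanent pole protein that comigrates on blots. That second possibility is speculative and will be checked in depleted cells. Stages without fluorescence will be marked "not detectable."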